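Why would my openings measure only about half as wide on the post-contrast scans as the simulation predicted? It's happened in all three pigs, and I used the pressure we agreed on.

My best bet is that less pressure reaches the brain than the simulation assumes. Pig skull is thick and its losses are easily underestimated, so only the centre of the focus may exceed the opening threshold.

First check what the predicted width represents. If it is the beam's half-maximum width, the opening needn't match it: a peak about 20% above threshold gives roughly half that width. Replot the contour at an absolute threshold, starting around a mechanical index of 0.4 to 0.5.

If the gap remains, consider these causes in order:

- Skull or coupling losses are too high. Measure transmission with a hydrophone through a degassed skull cap at your treatment angle, then correct the drive. Shave closely and clear any trapped air.
- Too few bubbles reach the brain. Pig lungs capture them readily, so if cavitation emissions fade early, switch to an infusion.
- The scan misses the faint rim. Subtract a pre-contrast T1 from images taken 10 and 20 minutes after gadolinium.

Without a skull cap, test separate targets in the next pig at pressure steps of 10 to 15%, backing off at broadband emissions and checking T2* for bleeding. If the centre already enhances strongly, keep the pressure and use overlapping spots, since pushing harder for width risks damage there.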